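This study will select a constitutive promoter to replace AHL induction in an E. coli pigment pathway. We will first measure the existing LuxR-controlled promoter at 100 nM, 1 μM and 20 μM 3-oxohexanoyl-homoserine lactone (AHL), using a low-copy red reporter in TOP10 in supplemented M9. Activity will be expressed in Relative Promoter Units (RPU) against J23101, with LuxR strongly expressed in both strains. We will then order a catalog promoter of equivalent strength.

The reference will receive solvent only. LuxR plus AHL represses J23101, by about three quarters at our top dose and less at the others, so dosing both strains alike would lead us to order a promoter up to four or five times too strong.

Using background-subtracted fluorescence F and optical density OD, we will average S = (dF/dt)/OD across exponential growth. All three doses will share one denominator, giving RPU = S(induced test)/S(reference with LuxR but no AHL). The replacement will be the catalog promoter closest to this value at the pathway's working dose.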